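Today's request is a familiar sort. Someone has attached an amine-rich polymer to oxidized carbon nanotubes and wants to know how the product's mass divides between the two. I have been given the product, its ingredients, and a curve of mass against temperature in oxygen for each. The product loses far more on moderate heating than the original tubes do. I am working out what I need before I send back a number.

Nearly all the nitrogen in a clean sample like this belongs to the polymer, whereas the mass lost in oxygen can come from either component. Coated tubes seem able to burn alongside the polymer well before bare tubes would. Subtracting the bare curve misses that interaction and could leave me with two or three times the real loading.

So what I need is three CHN measurements, each repeated. I will remove unbound polymer and other nitrogen sources, dry everything, and analyse the product, the original oxidized tubes and the identical polymer derivative. I subtract the tubes' nitrogen percentage from each of the other two, then divide the product's excess by the polymer's excess. That is the polymer fraction, and the remainder is tubes. It holds if the bound polymer keeps its composition and the excess is clearly larger than my scatter.

Premature burning is an inference from a narrow set of coatings, so I will see whether this product loses much more than its calculated polymer and the blank can explain. Until then, I will report only mass loss and leave the composition undetermined.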